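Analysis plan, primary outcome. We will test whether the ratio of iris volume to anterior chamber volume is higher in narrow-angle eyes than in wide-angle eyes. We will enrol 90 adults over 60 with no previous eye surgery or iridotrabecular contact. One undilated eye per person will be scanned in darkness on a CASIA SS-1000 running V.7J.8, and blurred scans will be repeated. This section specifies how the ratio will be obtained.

Correct the outlines on all 128 slices per eye, extending the iris to the ciliary body junction and pupil margin, and recompute both volumes before dividing. Even clear scans lose the root almost throughout and the pupil margin on half or more of the slices. Automatic iris volume averages 7-10% below expert tracing while chamber volume is only about 1% high, so the ratio inherits the shortfall. One suspicion is that pigment hides the borders. The loss varies too widely between eyes for a fixed adjustment, so only ratios from corrected outlines will enter the analysis.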